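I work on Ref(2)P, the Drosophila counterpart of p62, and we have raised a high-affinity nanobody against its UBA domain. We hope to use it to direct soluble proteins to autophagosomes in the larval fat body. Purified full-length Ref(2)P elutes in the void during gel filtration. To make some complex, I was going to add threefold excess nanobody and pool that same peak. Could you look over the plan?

That void peak probably reflects PB1-driven self-assembly, which your nanobody may not preserve. In mammalian p62, a UBA binder can disrupt oligomers although PB1 is intact, moving the protein much later despite the added mass. This rests on one nanobody and may not extend to flies, so measure it before pooling.

Prepare a PB1 interface mutant modeled on p62 K7A/D69A and confirm that it assembles poorly. Run it, wild type and nanobody separately, using the mutant rather than globular standards as your landmark. Titrate nanobody to an excess over subunits, with free binder well above the dissociation constant. Keep every fraction from the void through free nanobody, and look for both proteins near or slightly before the mutant. Verify that Ref(2)P is full length, and check for fewer large particles by negative-stain microscopy.

If assembly is lost, capture may depend on cargo dense enough to cluster the receptor, such as a mitochondrial surface. For your soluble proteins, favor a binder that leaves the oligomers intact.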